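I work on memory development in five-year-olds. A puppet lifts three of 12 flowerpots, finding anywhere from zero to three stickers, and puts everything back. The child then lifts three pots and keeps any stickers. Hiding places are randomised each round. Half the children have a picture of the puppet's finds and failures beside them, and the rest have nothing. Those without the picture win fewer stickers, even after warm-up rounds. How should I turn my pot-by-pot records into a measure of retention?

Ordinarily you would subtract one group's mean winnings from the other's, but that assumes both groups are attempting the same thing. Without the picture, some children may switch to doing just what the puppet did, lifting empty pots too. That loses stickers despite perfect recall of the places. The evidence comes from adults in one timed task, so see whether your children show it.

Start by sorting individuals. For each child, calculate the share of rounds reproducing all three pots, leaving out rounds where the puppet always won. Calculate the share avoiding all three as well, leaving out rounds where it never won. Treat half or more as habitual, vary that threshold, and compare the groups' proportions.

Then graph overlooked stickers and revisited empties separately against the puppet's success. Copiers do worst after bad demonstrations and are flawless after perfect ones, while children who forget stickers still slip.

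Present the winnings gap both including and excluding copiers, as a description only, because the picture influences who copies. To measure retention directly, ask which pots were lifted and what each held.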